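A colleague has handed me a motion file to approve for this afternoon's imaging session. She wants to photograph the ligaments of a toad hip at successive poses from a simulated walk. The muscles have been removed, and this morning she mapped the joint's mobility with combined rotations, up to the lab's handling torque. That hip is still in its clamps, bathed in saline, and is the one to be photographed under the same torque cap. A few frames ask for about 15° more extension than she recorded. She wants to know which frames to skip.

My inclination is to skip whatever lies outside this morning's map. Is there any reason to distrust it?

There would be if she were asking whether a living toad could walk this way. Ligament-only measurements from a few animals can fall short of living motion, possibly because of individual anatomy, protective torque limits or the way the bones are fixed. An excess of 15° could not settle that question alone.

But the joint being posed is the joint that was measured, in the same clamps and under the same cap. Nothing is being extrapolated to another individual or to life. The map describes exactly the thing we need to know, so I'll use it as it stands.

First, I'll confirm that the motion file and the map use the same axes, rotation order and zero pose.

Second, I'll compare each frame with the mapped region using all three rotations together, because the available extension can depend on abduction and long-axis rotation.

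Third, I'll remove the frames that fall outside, including those with the extra 15°. I won't add an allowance for variation among toads, since only this hip is involved.

Fourth, I'll check the paths between the remaining frames. Deleting a frame must not send the rig on a shortcut through unmapped poses, so I'll insert intermediate positions where necessary.

Fifth, we'll run the edited sequence slowly with the torque stop active and the tissue wet, halting at any sign of loosening or tearing.

Finally, I'll send her the approved file and the numbers of the omitted frames. The session record will say that those poses lay outside this preparation's measured range at the handling torque. She can start imaging as planned.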